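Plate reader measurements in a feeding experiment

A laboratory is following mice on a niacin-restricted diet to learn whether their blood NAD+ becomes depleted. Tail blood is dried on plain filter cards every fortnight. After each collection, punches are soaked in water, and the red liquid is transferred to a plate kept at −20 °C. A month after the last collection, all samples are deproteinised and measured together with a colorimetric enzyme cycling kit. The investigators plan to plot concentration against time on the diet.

Measuring everything together removes differences between runs, but here it gives each time point a different storage history. Although NAD+ declines on dry cards, it can increase in their water eluates, roughly doubling or more over a couple of months at −20 °C. Blood enzymes probably survive drying and form it from related metabolites. The red colour warns that protein has entered the liquid.

Because the change occurs in the sample, a plate reader is as exposed as a mass spectrometer. Depleted animals may appear adequate, and inflated early samples could mimic a decline. Deproteinising on assay day comes too late, and no single factor corrects so variable a rise. Use the following procedure.

1. Set aside the stored eluates as evidence of adequate NAD+. Obtain new blood, or re-extract spare spots if their storage has been validated.
2. Prefer guanidinium-coated cards, which prevent the rise. Refrigerate and extract them promptly, since even these lose about a fifth in a month.
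3. Elute in water and either assay immediately or add two volumes of acetonitrile before freezing, for example 160 µL to 80 µL. With plain cards, this is the decisive step.
4. Confirm that the kit tolerates the extract, because guanidinium and acetonitrile can inhibit its enzymes too. Dilute as needed, prepare standards in the same matrix and check spike recovery.
5. Test cards and extracts separately for the full intended storage times, using several animals, including depleted ones. Calculate 100 × stored concentration / initial concentration, and reject departures in either direction, for example outside 85–115%.
6. Compare the complete procedure with paired blood extracted at collection, particularly near the level that defines depletion.

The expected size of the rise rests on limited human data. Its time course and its behaviour at −80 °C are unknown, so step 5 must establish what holds for these mice.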